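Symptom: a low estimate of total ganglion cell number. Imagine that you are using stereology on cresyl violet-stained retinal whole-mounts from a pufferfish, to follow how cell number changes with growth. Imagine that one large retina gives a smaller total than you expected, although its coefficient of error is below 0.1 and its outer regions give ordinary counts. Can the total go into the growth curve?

Inspect the staining across the centre of the mount before accepting the total. Stereology scales up the cells you can see, so every missed cell lowers the estimate. A small coefficient of error describes sampling precision, and ordinary outer counts do not certify the centre.

In Picasso triggerfish, thick vitreous can remain along the central meridian, where it probably weakens staining, and affected mounts can be uncountable in places. Your pufferfish may share the problem.

Record where any remnants lie, and compare the meridian and densest region with the periphery. Log faint sites as missing, since their counts cannot tell you how much to add back. If you find such sites, first try a spare retina with more thorough vitreous removal. Before committing many more fish, compare thoroughly cleared and routinely prepared partner retinas from a few, stained together and counted blind on one grid.

If staining is even, recheck the sampling and the identification of crowded cells. Enter the total only if the mount is countable throughout and those checks hold.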